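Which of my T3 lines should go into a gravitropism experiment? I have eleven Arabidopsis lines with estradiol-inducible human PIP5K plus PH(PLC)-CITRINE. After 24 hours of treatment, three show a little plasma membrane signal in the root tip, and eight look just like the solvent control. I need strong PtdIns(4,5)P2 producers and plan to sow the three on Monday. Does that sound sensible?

You could be dropping your strongest producers among those eight. This sensor can stay cytosolic in roots even after PtdIns(4,5)P2 soars.

Run ³²P labeling and thin-layer chromatography on all eleven plus the parent, with estradiol and solvent, using at least three replicates. Normalize to total labeled phospholipid. Sow the lines where induction reliably lifts both PtdInsP2 and PtdInsP2/PtdInsP beyond the parental response, provided their solvent controls resemble the parent. For backup, check that a differently colored PtdIns4P sensor, PH(FAPP1), comes off the plasma membrane, but let the lipid numbers decide.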